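Three routine tests are meant to identify yeast mutants with weak cell walls: bursting that osmotic support prevents, sensitivity to a wall-targeting drug, and constant stress signalling. Retained glycerol can produce all three, probably by raising pressure against a strengthened wall. Since each test reports only stress, adding more like them cannot separate the explanations. Measuring wall digestion and glycerol can.

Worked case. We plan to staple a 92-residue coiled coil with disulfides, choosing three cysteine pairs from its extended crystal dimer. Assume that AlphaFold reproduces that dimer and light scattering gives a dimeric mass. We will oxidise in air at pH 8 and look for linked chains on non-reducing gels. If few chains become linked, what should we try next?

Every pair comes from one model, supported by tests that a single alternative could satisfy, and such support looks stronger than it is. Crystal, prediction and mass stand where the three yeast symptoms stood. The counterpart of retained glycerol is a dimer of hairpins, forming a much shorter four-helix bundle. It has the expected mass, and both crystallisation and AlphaFold can pass it over, probably because helix arrangements lie close in energy. Poor linking wouldn't prove this fold, but blaming the chemistry could waste months on residues that never meet.

Next, measure the wild type's shape by size-exclusion-coupled small-angle X-ray scattering. A maximum dimension near 140 Å and a cross-sectional radius of 8–9 Å justify returning to oxidation conditions and helix register. About 70 Å and 10–14 Å point to folding back. In that event, build a hairpin model, fit it to the whole curve, and choose new pairs from it.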